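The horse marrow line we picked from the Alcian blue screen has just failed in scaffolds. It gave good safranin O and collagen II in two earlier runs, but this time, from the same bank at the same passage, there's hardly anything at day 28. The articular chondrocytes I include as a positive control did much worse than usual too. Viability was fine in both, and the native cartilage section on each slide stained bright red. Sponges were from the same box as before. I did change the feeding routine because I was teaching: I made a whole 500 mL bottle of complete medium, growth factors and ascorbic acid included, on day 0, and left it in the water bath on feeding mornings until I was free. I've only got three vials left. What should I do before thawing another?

Discard that bottle and prove fresh medium on your chondrocytes before thawing anything. The likeliest cause is the new feeding routine: ascorbic acid oxidises within hours in warm medium, and TGF-β loses activity with prolonged storage and repeated warming. Both cell types doing badly, with good viability and a working stain, points away from your bank.

Keep the base medium at 4°C and warm only that day's volume, for 10 to 15 minutes. Add growth factors from single-use frozen aliquots containing carrier protein just before feeding, at your previous concentrations. Add ascorbate then too, preferably as the more stable ascorbate-2-phosphate at 50 µg/mL. On teaching days, leave a measured tube of base medium in the fridge until you are free.

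For the test, make triplicate pellets of 250,000 early-passage chondrocytes and check safranin O and collagen II at 14 to 21 days. To confirm the cause, save enough old medium for a parallel set before discarding it.

If fresh medium restores their usual performance, go ahead. If it doesn't, replace the growth factor stock first, then check the ITS, dexamethasone, recipe calculations and incubator CO2, and try another chondrocyte batch.

Once the control works, thaw one vial and freeze several more at the first expansion. Run pellets beside the sponges, and test the new bank before relying on it, since it will be slightly older.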